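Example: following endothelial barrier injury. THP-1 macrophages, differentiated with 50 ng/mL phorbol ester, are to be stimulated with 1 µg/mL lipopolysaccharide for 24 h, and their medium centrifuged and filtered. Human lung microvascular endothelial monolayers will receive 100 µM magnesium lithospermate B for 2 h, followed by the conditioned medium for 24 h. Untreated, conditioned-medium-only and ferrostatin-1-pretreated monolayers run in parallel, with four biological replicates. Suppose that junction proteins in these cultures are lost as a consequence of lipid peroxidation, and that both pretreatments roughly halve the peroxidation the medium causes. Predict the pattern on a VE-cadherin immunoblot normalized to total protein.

My first question is whether 100 µM magnesium lithospermate B could itself injure the cells, since that is a substantial dose and catechols can generate peroxide in medium. To reverse the prediction, it would have to remove about as much VE-cadherin as its protection saves. That seems unlikely when net lipid peroxidation is halved, and nothing here suggests a separate toxicity. Normalizing to total protein also largely corrects for modest cell loss. A compound-only well would check this, but I don't expect it to change the pattern.

I also wonder about lipopolysaccharide carried through the filter along with the cytokines. It prevents me from attributing the injury solely to macrophage secretions, but all three challenged groups receive it equally, so their comparison holds.

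I therefore expect the full-length VE-cadherin band, at roughly 130 kDa, to be strongest in untreated monolayers and weakest with conditioned medium alone. Magnesium lithospermate B and ferrostatin-1 should each give an intermediate band, similar to one another and probably still below untreated. I would predict partial preservation without insisting on exactly half, because protein loss need not scale linearly with peroxidation.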